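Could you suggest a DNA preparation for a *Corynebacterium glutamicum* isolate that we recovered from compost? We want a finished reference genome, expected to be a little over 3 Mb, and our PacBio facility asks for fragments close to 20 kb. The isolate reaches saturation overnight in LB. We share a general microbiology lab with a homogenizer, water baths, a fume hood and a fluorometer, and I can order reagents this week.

Lyse the cells with Zymolyase in a mixed-detergent buffer containing DTT, because the lysis step sets the length of everything you recover. Your homogenizer could chop the DNA to 2–8 kb, and detergents by themselves can fail however long you wait.

Ordering a yeast enzyme may seem odd when your organism has no yeast glucan. The product also contains protease, though, which may help the detergents get through the envelope. Buy Zymolyase 100T itself, since a purified glucanase may not work.

1. Grow two 25 ml overnight cultures in LB, and spin each at 4,000 × g for 5 minutes.
2. Make a buffer of 2% (w/v) SDS, 2% (v/v) Triton X-100, 2% (v/v) Tween-80, 5 mM DTT, 2 mM EDTA, 250 mM NaCl and 1 mg/ml RNase A. Disperse each pellet in 2 ml.
3. Put 30 units of Zymolyase (0.3 mg at 100 units/mg) into one tube, and leave the other as your control. You need no lysozyme or proteinase K, and you should not reduce the SDS.
4. Give both tubes half an hour at 50°C. Keep this temperature even if the product sheet suggests a cooler one, as the aim is to promote protease activity.
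5. Move them to 37°C for three hours, turning them gently from time to time. Look for the lysate to become syrupy.
6. In the hood, extract with phenol:chloroform:isoamyl alcohol, then bring the DNA down with isopropanol. Use wide-bore tips and mix only by inversion.
7. Read the yield on your fluorometer and run a pulsed-field or low-percentage gel.

You are aiming for about 20 kb. If the lysate stays watery and yields little, suspect incomplete lysis. If the DNA trails below 10 kb, suspect rough handling or nucleases.

This recipe has not been widely tested, its mechanism is unconfirmed, and I have no benchmark yield to offer. Your control will show whether the enzyme helps with this isolate. Also discuss library preparation with the facility, because reads may be much shorter than your fragments.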